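A short list of peptides from acid-treated *Staphylococcus aureus* might suggest that the bacterium makes few proteins. Yet smashing the cells with beads reveals many more. The acid kills them, but possibly leaves their tough walls incompletely opened.

Gaps in collagen IV staining along rat brain vessels likewise invite the conclusion that collagen is missing. They tend to fall where neighbouring cells wrap the vessel most densely, and may mark places that antibody cannot enter. Both methods may overlook whatever stays enclosed.

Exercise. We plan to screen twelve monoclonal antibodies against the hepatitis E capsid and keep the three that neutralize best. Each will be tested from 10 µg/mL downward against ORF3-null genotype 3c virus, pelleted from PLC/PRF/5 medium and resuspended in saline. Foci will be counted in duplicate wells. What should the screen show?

Solution. The ranking assumes an exposed target. If the target is enclosed, strong and weak reagents fail alike. In place of the bacterial wall or the cellular sleeve, this capsid has a coat of host membrane, and the monoclonals are left outside it. Expect little convincing neutralization, and good candidates thrown away.

That the coat is present has to be learned as a fact. Although ORF3 normally drives envelopment, PLC/PRF/5 cells release the knockout still quasi-enveloped, at near wild-type RNA levels. Pelleting does not remove the membrane.

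A lipid coat calls for detergent where a wall called for beads. Treat the stock like wild type, with 1% sodium deoxycholate for 2 hours at 37°C, and collect it by 50 kDa ultrafiltration. Retitrate, and start with about 100 focus-forming units per well. Rank the antibodies only once a known positive serum neutralizes the treated stock in a dose-dependent way.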